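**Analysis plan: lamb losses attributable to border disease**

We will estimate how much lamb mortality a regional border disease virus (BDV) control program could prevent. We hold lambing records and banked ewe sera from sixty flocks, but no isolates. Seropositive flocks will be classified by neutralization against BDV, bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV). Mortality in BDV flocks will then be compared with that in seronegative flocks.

Classify flocks using an initial panel containing genotype 1 CSFV, two genotype 2 strains and, where obtainable, the CSFV-related ovine pestivirus. Sheep exposed to the latter can rank genotype 2 above BDV but genotype 1 below it, so omitting genotype 2 could charge their losses to border disease.

Using each species' maximum endpoint titer, count a flock as BDV only when BDV consistently leads at least fourfold. Where genotype 2 leads BDV and BVDV by that margin, analyze the flock separately and refer it for official CSFV exclusion. Specificity is unmeasured, so verify by sequencing wherever possible.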